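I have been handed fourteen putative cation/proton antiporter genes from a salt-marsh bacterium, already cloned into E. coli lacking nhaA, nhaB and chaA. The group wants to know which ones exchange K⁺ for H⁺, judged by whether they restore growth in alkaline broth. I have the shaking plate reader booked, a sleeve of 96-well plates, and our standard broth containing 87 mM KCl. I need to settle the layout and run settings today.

For a yes or no from each well, I need the empty vector to fail under conditions a real antiporter can handle. Our standard broth won't give me that. Added potassium helps the host tolerate alkali, so at pH 8.0 the negatives will grow too. Going to pH 8.5 would stop them, but it can also stop true positives.

So I will leave out the KCl and stay at pH 8.0. Tryptone and yeast extract bring enough potassium for rescue.

Per litre, I need 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid (100 mM), titrated to a final pH of 8.0 with Tris base. I must add no KCl, NaCl, KOH or NaOH. I will make a pH 7.0 version too.

At both pH values, the plate needs the candidates, the empty vector, a known K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter. That last one tells me whether stray sodium could explain growth.

I will preculture at pH 7.0 without added KCl to an OD600 of 1.0, then inoculate at 1%, or 2 µL in 200 µL. The lidded plate runs at 37 °C, and I score OD600 at 24 hours. Rescued cells may lag for half a day, so an overnight booking is too short.

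The run counts only if everything grows at pH 7.0, the positive control grows at pH 8.0, and both negatives fail there. The evidence behind these conditions is thin, and trace cations vary between batches. If my controls don't separate, I will try small steps from pH 7.5 to 8.5 and take the mildest that works.

A low-affinity transporter might need more potassium, so I will retest negatives with 87 mM KCl alongside the empty vector. Positives go on to acridine orange dequenching in everted vesicles, using sodium-free KCl.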